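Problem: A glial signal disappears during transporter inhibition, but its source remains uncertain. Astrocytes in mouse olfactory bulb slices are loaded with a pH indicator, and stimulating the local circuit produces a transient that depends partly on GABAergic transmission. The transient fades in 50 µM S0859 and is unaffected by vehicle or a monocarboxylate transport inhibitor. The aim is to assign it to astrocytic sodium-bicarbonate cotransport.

The signal's dependence on GABA is the warning sign. S0859 at this concentration can shut down postsynaptic GABA-A responses in minutes, so it may have removed the input to the astrocytes. Your controls miss this, and normal glutamatergic currents would not exclude it.

Diagnosis: Potency in slices is not established, so test age-matched tissue with your exact exposure. In tetrodotoxin, deliver 30 µM isoguvacine locally to neurons before, during and after treatment. Collect whole-cell currents at several potentials, using known chloride and strong pH buffering. Fit I = g(V − E_GABA). If 1 − g_drug/g_baseline exceeds vehicle rundown, reproduce that fractional block with gabazine and image again. A comparable loss of signal makes receptor inhibition a possible explanation.

Remedy: Remove the candidate transporter genetically from astrocytes. Assess transport separately by measuring pH recovery with GABA-A receptors blocked throughout. Assign the transient to cotransport only if the genetic manipulation reduces it while preserving GABA-A conductance. Meanwhile, call it S0859-sensitive and state that the two actions remain unseparated.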